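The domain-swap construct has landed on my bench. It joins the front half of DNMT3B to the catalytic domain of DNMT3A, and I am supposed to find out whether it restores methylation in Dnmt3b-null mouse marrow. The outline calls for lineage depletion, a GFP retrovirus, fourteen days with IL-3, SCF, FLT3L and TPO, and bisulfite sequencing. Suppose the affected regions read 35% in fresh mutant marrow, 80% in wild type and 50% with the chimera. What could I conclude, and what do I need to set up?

I would be tempted to claim fifteen points of rescue, but those three numbers cannot support it. Dnmt3b-null marrow grown this way with empty vector alone has more methylation at its hypomethylated regions than fresh mutant marrow. If an empty-vector culture also read 50%, my chimera would have contributed nothing. If it read 43%, the chimera would deserve seven points.

These cells still have DNMT3A, and culture might keep its expression high enough to remethylate the regions. Alternatively, depletion and growth might enrich cells that started out more methylated. A matched control covers both, provided the chimera does not change that selection. So this is what I need to do.

1. I will save fresh whole marrow from mutant and wild-type mice as references.
2. I will size the background by comparing several affected regions in those references and in day-14 empty-vector cells. I expect the cultured cells to sit above fresh mutant, so I will choose donor numbers for the smaller gap that remains up to wild type.
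3. I will split each donor's lineage-depleted cells among empty vector, the chimera and wild-type DNMT3A1, my positive control.
4. I will transduce them together, keep their medium and feeding identical, and sort GFP-positive cells on the same day for bisulfite sequencing. The whole comparison rests on this matching.
5. I will define hypomethylated regions from the two fresh references and score that fixed set in every arm.
6. I will subtract each donor's empty-vector value from its chimera and DNMT3A1 values. Strong rescue will still stand out.

I will prepare the empty-vector stock alongside the other two this week, and the number I bring to group meeting will be chimera minus day-14 empty vector.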